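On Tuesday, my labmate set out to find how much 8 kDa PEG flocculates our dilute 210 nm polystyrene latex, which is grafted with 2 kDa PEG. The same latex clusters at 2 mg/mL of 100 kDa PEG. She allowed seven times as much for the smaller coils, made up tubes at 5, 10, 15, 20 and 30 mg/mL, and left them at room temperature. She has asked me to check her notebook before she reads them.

Every tube will probably stay dispersed, because the series is centered about sixfold too low. Coil-size scaling badly underestimates the short PEG needed for this grafted latex. She should multiply the long-chain onset by 40–50, which gives 80–100 mg/mL. Using a 300 mg/mL stock, she can test 0, 40, 60, 80, 100, 125 and 150 mg/mL at her usual bead concentration and look for rapid separation and sediment. The factor is thinly supported, so she should refine around the first positive tube, or go higher if none settles.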